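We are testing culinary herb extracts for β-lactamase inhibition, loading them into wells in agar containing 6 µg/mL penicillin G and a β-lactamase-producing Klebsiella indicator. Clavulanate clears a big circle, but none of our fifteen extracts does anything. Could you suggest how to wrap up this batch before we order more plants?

Normally a working control would justify calling these negative, but strong clavulanate cannot show whether weak inhibition is detectable. At your dose, partly inhibited enzyme probably still protects the bacteria.

Repeat the wells at 0, 6 and 60 µg/mL penicillin G, including solvent blanks. Make sure the lawn grows evenly at 60, and reduce the dose if it does not. Clearing only at 60 suggests weak inhibition, while clearing without penicillin indicates antibacterial activity. This dose is unproven for herbs, so confirm hits with nitrocefin and report blanks as "not detected."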